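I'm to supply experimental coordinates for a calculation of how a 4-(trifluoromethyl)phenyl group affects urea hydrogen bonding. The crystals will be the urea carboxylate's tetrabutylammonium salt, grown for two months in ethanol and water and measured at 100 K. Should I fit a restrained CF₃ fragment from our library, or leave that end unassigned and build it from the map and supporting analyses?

The library route takes for granted that two months in solution change nothing. But chemistry doesn't stop when the synthesis ends, and late measurements increasingly sample products. I think of plasma profiling, where a delicate metabolite goes missing during extended preparation, probably counted as its breakdown product because both carry the radioactive label.

My equivalent of that normal-looking profile would be a handsome crystal with plausible, restrained fluorines. We could end up attributing its hydrogen bonds to a substituent that it lacks.

I'll take the second route, since aryl CF₃ can convert to a carboxylic acid during this sort of growth, even if only one salt is known to do it. With the terminal atoms omitted, carboxyl should show two peaks about 123° apart on a planar carbon, and CF₃ three peaks or a ring. I'll also run high-resolution mass spectra on the liquor and washed crystals, watching for parent minus 23.998 Da. The library fragment goes in only if the crystals still contain CF₃.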